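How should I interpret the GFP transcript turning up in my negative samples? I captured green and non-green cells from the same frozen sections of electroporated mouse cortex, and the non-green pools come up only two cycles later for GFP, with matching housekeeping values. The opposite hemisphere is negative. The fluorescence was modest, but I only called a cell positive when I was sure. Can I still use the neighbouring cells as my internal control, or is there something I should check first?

Your negative pools probably include dimly expressing electroporated cells, since strict positive calls leave those behind and GFP is often faint in plain fresh-frozen sections. Two cycles means about a quarter of the positive signal, so don't treat them as untransfected yet.

1. Run no-RT controls on both pools, because plasmid DNA also amplifies and the opposite hemisphere cannot test for that. If positive, treat with DNase and repeat.

2. Immunostain a promptly fixed adjacent section for GFP to reveal dim cells and labelled processes that could contaminate captures.

3. Recapture clearly dark cells, several cell widths from any green, ideally after rapid anti-GFP staining. I'd want a gap of at least five cycles.

If the gap stays small, use layer-matched contralateral cells, ideally alongside control-plasmid animals. For future unfixed brains, perfusing with 20% sucrose and soaking overnight in 30% before freezing may preserve more fluorescence, but check against immunostaining, since dim cells could still be missed.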